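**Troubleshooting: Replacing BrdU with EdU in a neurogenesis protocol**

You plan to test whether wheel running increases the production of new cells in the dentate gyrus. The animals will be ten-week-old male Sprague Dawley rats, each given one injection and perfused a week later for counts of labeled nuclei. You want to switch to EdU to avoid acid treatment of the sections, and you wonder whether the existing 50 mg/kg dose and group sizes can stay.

These animals are adult males, so no pregnancy is exposed. Carrying 50 mg/kg over from BrdU causes trouble in pregnant Sprague Dawley rats, where EdU above 25 mg/kg leads to smaller litters and fewer pups than planned. Your sample consists of the rats you inject, and 50 mg/kg is a customary EdU dose for adult hippocampal labeling.

**Action:** Dose runners and controls identically by body weight, stain with fresh click buffer, and confirm countable nuclei along the subgranular zone. Proceed at 50 mg/kg with your existing group sizes.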